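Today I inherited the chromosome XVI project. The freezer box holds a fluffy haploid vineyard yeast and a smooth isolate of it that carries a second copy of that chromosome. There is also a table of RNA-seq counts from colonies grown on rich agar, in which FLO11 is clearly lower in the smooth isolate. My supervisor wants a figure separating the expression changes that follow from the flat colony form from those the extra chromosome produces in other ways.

I need a euploid strain that has gone smooth with as little else disturbed as possible. Knocking out FLO11 comes to mind, but it changes a broad set of genes, lowering FLO10 and even the upstream regulators TEC1 and MGA1. Since my disome is already short of FLO11, the two could look alike for that reason, and I would wrongly credit shape. A smooth wall mutant that still expresses FLO11 can stay very close to its parent.

First, I will build cis3Δ and flo11Δ separately in the fluffy strain, with two independent transformants apiece. Should cis3Δ keep its ruffles, I will move to another structural gene.

Next, all four transformants go into one sequencing batch with fresh parent and disome colonies. I will normalize on the other chromosomes, take log2 ratios to the parent, and subtract one from chromosome XVI genes in the disome to allow for doubled dosage.

Then I will verify that FLO11 is largely preserved in cis3Δ. Of the mutants that are equally smooth, whichever responds least becomes my morphology estimate, because a true consequence of smoothness has to occur there too. Even that estimate may include deletion side effects.

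The figure will plot each deletion's fold changes against the disome's, highlighting the biggest responders. I will judge by their magnitudes, since an overall correlation can conceal the difference. Genes moving comparably in every smooth strain get labeled as possible shape effects. Those moving in the disome and flo11Δ, but not the quiet control, get labeled as consistent with reduced Flo11, and may include causes of smoothness. Those moving only in the disome suggest other consequences of its karyotype.

This approach has support from just one background, so I will photograph the colonies to check the match, especially at the edges. Whole-colony RNA could also dilute local effects. Before claiming Flo11 feedback, I would restore FLO11 expression in the disome and see whether the shared changes reverse.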